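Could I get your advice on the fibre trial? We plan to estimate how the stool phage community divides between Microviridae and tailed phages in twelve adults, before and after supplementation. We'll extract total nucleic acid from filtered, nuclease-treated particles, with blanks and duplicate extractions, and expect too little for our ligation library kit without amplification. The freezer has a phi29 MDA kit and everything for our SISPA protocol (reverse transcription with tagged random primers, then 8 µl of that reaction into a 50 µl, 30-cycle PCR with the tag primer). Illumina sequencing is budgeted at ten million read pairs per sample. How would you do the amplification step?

Sequencing registers the share of amplified library molecules assigned to each phage group. The trial wants the share of particles in stool. These correspond only if particles are recovered comparably, their genomes become amplifiable with similar efficiency, and read counts are adjusted for genome length.

Filtration and nuclease treatment reduce cellular and free DNA, blanks reveal reagent contamination, and duplicates measure extraction scatter. Ten million read pairs should be ample for a broad two-group division. None of this establishes equal amplification of small, circular, single-stranded Microviridae genomes and long, double-stranded tailed-phage genomes.

Phi29 is poorly suited to that requirement. Rolling-circle copying strongly favours small single-stranded circles, inflating the very quantity being estimated. Pairing samples would not restore the true proportions, and a Microviridae share pushed towards its ceiling could conceal a fibre effect.

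SISPA avoids rolling circles, but its PCR amplifies only molecules tagged at both ends. The stated protocol has one reverse-transcription step and no explicit second-strand synthesis. Reverse transcriptase can copy accessible single-stranded DNA, but duplex DNA will scarcely be primed without melting, and one pass generally supplies only one tag. The 8 µl transfer also carries tagged random primers into the PCR, where they may supply missing tags haphazardly. A convincing smear could therefore appear even though the two groups entered amplification very unequally. Findings on whether such a protocol favours Microviridae differ between laboratories. Both targets are DNA, so the tagging should be designed for DNA.

Use SISPA with two rounds of heat denaturation, tagged random priming and exonuclease-deficient Klenow extension, adding fresh enzyme after each heating. Remove leftover primers, then run only as many tag-primer cycles as the ligation kit's input requires. Because some bias will remain, first process known mixtures of phiX174 virion DNA and lambda DNA at sample-level input. If length-adjusted reads recover the genome ratios, proceed with the trial samples. If they show a consistent skew, proceed with that approximate correction. If the skew is erratic, hold the extracts for a low-input library kit that accepts single-stranded DNA.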